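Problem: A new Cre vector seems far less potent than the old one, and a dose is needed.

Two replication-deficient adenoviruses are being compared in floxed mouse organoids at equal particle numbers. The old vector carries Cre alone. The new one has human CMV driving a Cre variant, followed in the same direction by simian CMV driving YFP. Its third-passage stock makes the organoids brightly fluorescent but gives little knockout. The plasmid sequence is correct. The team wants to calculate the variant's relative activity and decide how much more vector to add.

Establish how many particles carry Cre before calculating either number. Human and simian CMV can recombine during amplification despite being only about 61% identical, and the gene between them can all but vanish in three passages. The deleted vector still grows and expresses YFP, so particle counts may greatly overstate the Cre dose and make a good enzyme look weak. Until tested, assume that intact genomes may be a small minority.

1. Map the predicted product, with one hybrid promoter followed by YFP. Pick digests that distinguish it from the full genome, including one that releases Cre separately.

2. Extract DNA from purified virus of the passage used on the organoids, and digest it beside the parental plasmid. Look for additional bands and a Cre band that has faded relative to the backbone.

3. Measure Cre and backbone copies in both DNAs by quantitative or digital PCR. Calculate retained fraction = (Cre/backbone in virus) ÷ (Cre/backbone in plasmid).

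4. Multiply the nominal genome dose by that fraction, and compare the vectors at matched Cre copies. Treat the corrected dose as a ceiling on intact genomes, since a positive PCR does not prove that the whole cassette is sound.

5. If loss is substantial, rebuild before judging the variant, because raising the dose mostly adds deleted particles. Combine human CMV with an unrelated promoter such as human EF1α, even if expression drops somewhat. Use different polyadenylation signals too, although these alone will not stop the deletion.

6. If both genes must have CMV, mix separate Cre and YFP vectors and titrate their ratio. This works only if every cell need not receive both.

Evidence for the human and simian pair is qualitative and limited, and the EF1α remedy is not proven for every backbone or gene. Repeat the digest and PCR on any rebuilt stock before setting its dose.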